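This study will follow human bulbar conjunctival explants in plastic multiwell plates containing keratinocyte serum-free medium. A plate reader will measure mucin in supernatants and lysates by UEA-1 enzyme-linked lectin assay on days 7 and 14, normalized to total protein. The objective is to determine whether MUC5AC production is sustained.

The primary endpoint will be full-size MUC5AC by immunoblot. Lectin signal will be secondary because it neither identifies MUC5AC nor demonstrates new synthesis. Such outgrowths still release mucin and stain at day 14, despite undetectable transcript and almost complete loss of full-size protein from lysates.

Reduced lysates from both days will be run at 12 µg per lane on 3–8% Tris-acetate gels. The approximately 500 kDa smear, per microgram, will be reported relative to donor-matched fresh dispase-isolated cells. Near-absence will be interpreted as production not sustained, regardless of lectin signal.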